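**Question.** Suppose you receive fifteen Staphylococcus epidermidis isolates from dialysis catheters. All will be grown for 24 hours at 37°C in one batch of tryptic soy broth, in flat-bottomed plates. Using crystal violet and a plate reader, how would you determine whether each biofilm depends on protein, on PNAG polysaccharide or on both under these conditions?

**Model answer.** Matrix composition varies with growth conditions, but these are fixed here. The task involves inferring a component's importance from whether attacking it releases the cells. That inference is unsafe if the attack leaves the molecule's length intact, because an essential support may then go unnoticed.

Periodate, the conventional choice against PNAG, can leave dependent biofilms attached, probably because it opens rings without cleaving the backbone. Paired only with a protease, it could make mixed matrices look purely proteinaceous.

Since periodate resistance cannot exclude PNAG dependence, even with a working positive control, I would use PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C). Separate washed wells would receive proteinase K (100 µg/ml, two hours, 37°C) or matched buffers. Findings on periodate conflict between laboratories, so I would check it alongside, and confirm production by anti-PNAG blot. Removal by dispersin B alone means PNAG dependence, removal by protease alone with a negative blot means protein dependence, and removal by both means a mixed matrix.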